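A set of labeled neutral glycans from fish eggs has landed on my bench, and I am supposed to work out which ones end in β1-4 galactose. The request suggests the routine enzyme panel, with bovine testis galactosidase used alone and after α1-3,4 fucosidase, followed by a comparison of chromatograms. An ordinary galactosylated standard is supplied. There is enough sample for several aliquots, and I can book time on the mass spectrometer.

What would a motionless peak actually tell me? It might lack galactose, or it might have galactose sitting on galactose. In zebrafish eggs, that Galβ1-4Gal ending is resistant to the bovine enzyme despite its β1-4 linkage. Removing fucose first will not rescue me, because the same ending obstructs the fucosidase. The supplied standard would digest happily either way.

So I need masses before verdicts. I will allow three hexoses for the core and one per antenna, and pursue any excess by MS/MS, remembering that it could be mannose. An antenna fragment with two hexoses, one HexNAc and one fucose would point to capping without proving linkage.

For that, I want a β1-4-specific galactosidase that works on a known capped glycan. The *Streptococcus pneumoniae* enzyme might, but I must test it myself. If it passes, I will follow it with fucosidase and another galactosidase round, expecting losses of 162, 146 and 162 Da per capped antenna. Otherwise I need authentic standards, or methylation analysis and NMR. Whatever I can neither demonstrate nor exclude stays "resistant, unresolved."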